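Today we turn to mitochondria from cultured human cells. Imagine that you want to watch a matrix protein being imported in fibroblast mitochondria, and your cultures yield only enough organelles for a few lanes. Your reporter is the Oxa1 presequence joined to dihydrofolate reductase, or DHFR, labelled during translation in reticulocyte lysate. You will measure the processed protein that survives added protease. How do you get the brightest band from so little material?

The band you measure depends on delivery to the mitochondrion as well as on unfolding, and the lysate helps with delivery. A strong presequence such as Oxa1's recruits cytosolic factors. One is TOMM34, which limits aggregation and promotes import, partly through Tom70.

Now, many of you would precipitate the reporter with ammonium sulfate and dissolve it in 8 M urea to unfold DHFR. That can leave you with a fainter band, probably because you have removed those helpers.

So leave the reporter in its lysate, undiluted. Have your mitochondria warm and energised, pipette the lysate in last, and mix immediately. Don't make a diluted stock, because this protein can aggregate within minutes.

This guidance rests on a few fusions and yeast mitochondria, so spend your first lanes checking it. Split one translation, denature half, and import both for your intended time. Treat with proteinase K, and include controls lacking membrane potential, since folded DHFR can resist digestion. Urea earns its place only if it gives more protected mature protein.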